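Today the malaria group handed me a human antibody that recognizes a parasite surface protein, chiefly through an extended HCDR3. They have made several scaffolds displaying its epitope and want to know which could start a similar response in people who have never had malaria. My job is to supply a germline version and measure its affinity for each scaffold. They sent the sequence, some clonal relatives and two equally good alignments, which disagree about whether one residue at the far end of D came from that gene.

My first impulse is to use the relatives to break the tie. But what would that tell me? At best, I would learn how this lineage began. The scaffolds must engage cells in many other people, whose junctions were cut and filled independently. Their commonest residue might appear in neither alignment. Simply leaving the mature one could also give me overly hopeful affinities.

So I need a census, drawn from heavy-chain repertoires of several malaria-naive donors. They must be very deep, since a million sequences might not contain even one relevant precursor.

First I restore the D and J residues whose templates are clear. From those I make a protein query that starts at the D motif and is pinned to the J-encoded end of the loop, with all distances unchanged. The disputed site can be anything. Where D has mutated, either the original or the mature amino acid may match. I place no conditions on the V-D side. I look among long HCDR3s of this antibody's length, then take in neighboring lengths if the yield is poor.

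Next I reduce the hits to one entry per clonotype per person, so that a large clone gets only one vote. For each of the twenty amino acids, its share is the number of entries carrying it at that site divided by all entries. The largest share decides what I order. I am committing to that now, before any binding data can tempt me toward a friendlier residue.

To trust the answer, I need to see it in unrelated clonotypes from different people, and it must hold as I leave out each person in turn. With only a handful of hits or a close runner-up, I will label it uncertain.

I should tell the group that the idea has slender support, from HIV work, and no demonstrated benefit for priming people. My construct will represent only one junction and may still contain mature residues elsewhere. Any scaffold that binds it should next face an assortment of naturally occurring junctions.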